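On a quick reading, I'd have taken equal SLC7A11 bands on a blot to mean equal cystine transport. But cells engineered to make this transporter tend to import less than natural producers with matching bands, probably because other transporters compete for the partner that brings it to the surface.

I'd also have expected a longer list of predicted peptides to identify more mass spectra correctly. In fact, poor predictions can capture spectra from the true sequences, since each spectrum gets just one winner. Both times, I counted what was added and forgot what had to be shared.

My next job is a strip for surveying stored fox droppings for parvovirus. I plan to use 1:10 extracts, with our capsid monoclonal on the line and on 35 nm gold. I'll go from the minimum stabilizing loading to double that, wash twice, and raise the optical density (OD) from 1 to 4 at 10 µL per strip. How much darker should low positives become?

That is eight times the nominal detector, with no more sites for it and the line to divide between them. The epitopes are my partner protein, or my spectra. Unlike a database contest, this one has a head start, because gold binds all along the strip. My lines could get paler, and I'd underestimate how many foxes are shedding.

So I can't promise any gain. Either increase can weaken a same-antibody line despite washing and repeated epitopes, probably by hiding capture sites. Nor can I deduce the direction, since some labs do best near OD 0.5 and others at 4–6. I'll run 0.5, 1, 1.5 and 2 times the minimum loading against OD 0.5, 1, 2, 4, 6 and 8, all at 10 µL, with duplicate blanks and weakly positive fox extract. I'll take the strongest stable setting with clean blanks, extending the grid if it lies on an edge.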